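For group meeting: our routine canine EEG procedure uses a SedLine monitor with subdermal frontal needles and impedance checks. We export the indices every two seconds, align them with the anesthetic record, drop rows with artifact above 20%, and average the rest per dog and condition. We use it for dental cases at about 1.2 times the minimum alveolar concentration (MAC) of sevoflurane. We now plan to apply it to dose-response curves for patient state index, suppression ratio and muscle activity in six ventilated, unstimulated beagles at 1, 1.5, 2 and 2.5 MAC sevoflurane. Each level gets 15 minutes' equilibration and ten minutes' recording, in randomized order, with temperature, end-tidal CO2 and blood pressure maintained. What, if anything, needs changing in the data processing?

Much of your routine should transfer well. Fifteen minutes at a stable end-tidal concentration is reasonable for sevoflurane equilibration, randomization spreads order effects, and you are controlling the main physiological confounders. Averaging per dog and condition also avoids treating two-second rows as independent animals.

That leaves the artifact rule, which is harmless only if the discarded rows represent the same brain state as those retained. Your experience is at about 1.2 MAC, where the EEG should be mostly continuous. At 2 to 2.5 MAC, you should expect burst suppression and possibly long isoelectric stretches. To an automated detector, a nearly flat trace can resemble signal loss, abrupt bursts can resemble interference, and ECG pickup becomes relatively prominent. The artifact percentage could therefore rise because of the drug effect itself. Impedance checks establish good contact, but not correct classification.

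I can't tell from the dental cases whether your monitor will do this, but the consequences would matter. Rejecting suppressed periods would tend to lower the mean suppression ratio and raise the patient state index, while rejecting bursts would do the reverse. You could even lose whole high-dose recordings. At 1 MAC, the same rule might remove real muscle activity, another of your outcomes. Averaging cannot repair such selective loss, and ventilated, unstimulated dogs should produce little of the handling artifact that justifies the filter during dentistry.

I would therefore remove the automatic 20% exclusion for this experiment. Keep every row with a reported value, and save the raw EEG so that you exclude only identifiable contamination or electrode failure, judged with dose labels hidden. Report the artifact percentage and the proportion of missing or excluded values for each dog and level, so that any index the monitor withholds is visible alongside the curves. Your export, alignment and averaging can otherwise stay as they are.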